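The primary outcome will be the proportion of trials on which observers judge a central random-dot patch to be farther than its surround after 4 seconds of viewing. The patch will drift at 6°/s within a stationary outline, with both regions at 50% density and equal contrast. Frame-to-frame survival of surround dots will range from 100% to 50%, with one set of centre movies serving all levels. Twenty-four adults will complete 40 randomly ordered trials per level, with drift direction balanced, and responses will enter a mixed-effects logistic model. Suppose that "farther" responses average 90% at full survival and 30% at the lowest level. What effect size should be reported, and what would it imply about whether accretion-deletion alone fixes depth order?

The judgement responds to the whole display, so the question is whether surround flicker changes the interpretation of accretion-deletion or simply destroys the cue. Destruction would require the centre's motion, or the appearance and disappearance of its dots at the edge, to become unrecoverable. Yet the centre movies are identical at every level, the outline is fixed, and coherent drift is visible for 4 seconds. Surround noise might slightly disturb motion signals straddling the border, but it removes none of the centre's information. Merely losing the cue should also push responses towards indifference, whereas 30% suggests a preference for the opposite order, barring a substantial response bias.

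Flicker might itself make the surround look farther away. That would still mean context can override accretion-deletion. If the cue alone fixed depth order, responses would stay near 90% throughout.

The effect to report is a 60 percentage point fall in "farther" responses, corresponding to an odds ratio of about 0.048, or 21-fold lower odds (log odds difference about −3.0). The mixed model's estimate and confidence interval should accompany this, and its observer-conditional odds ratio may be somewhat more extreme. The result would show that accretion-deletion alone does not fix depth order in these displays.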